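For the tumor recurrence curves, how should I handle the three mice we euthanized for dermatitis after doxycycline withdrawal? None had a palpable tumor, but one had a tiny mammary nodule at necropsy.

Censor all three at their last tumor-free palpation, ideally the day of euthanasia, counting from doxycycline withdrawal. Keep them in the Kaplan-Meier curves and log-rank test, since they contribute valid recurrence-free time until then.

That includes the mouse with the nodule, assuming your endpoint is palpable recurrence. Counting it as an event would apply a more sensitive detection method to one animal. Send the nodule for H&E, because it could be a lymph node, inflammation, residual disease or an early recurrence. If it is tumor, Ki-67 staining helps show whether it was actively growing. Report the finding separately and, unless histology excludes tumor, rerun the analysis with that mouse as an event on its euthanasia date. If the conclusion changes, show both results.

Also check which groups the three came from. Censoring assumes that dermatitis is unrelated to recurrence risk, so if cases cluster in one treatment or genotype, add a cumulative incidence analysis with euthanasia as a competing event.

Show censoring ticks and numbers at risk on the plot. The legend could read, "Three mice euthanized for dermatitis without palpable recurrence were censored at their last examination; one had a nonpalpable mammary nodule at necropsy."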